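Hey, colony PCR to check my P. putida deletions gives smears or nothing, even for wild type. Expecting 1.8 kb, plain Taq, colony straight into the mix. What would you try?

My best bet is too much cell material, since P. putida colonies carry plenty of inhibitory polysaccharide and 1.8 kb is long for crude Taq PCR. Suspend a barely visible touch of a fresh colony in 50 µL water, heat at 95 to 98 °C for 10 minutes, spin, and use 1 µL of supernatant in a 25 µL reaction. Try a tenfold dilution too.

The next suspect is GC content, about 62% in this organism. Add 5% DMSO or 1 M betaine. Start with 3 minutes at 95 °C, then run 30 cycles of 30 seconds at 95 °C, 30 seconds annealing and 2 to 2.5 minutes at 72 °C. DMSO lowers the best annealing temperature by a few degrees, so try a 52 to 64 °C gradient.

To separate these in one run, test wild-type lysate and about 10 ng of purified genomic DNA, each with and without DMSO, plus a water control. If only purified DNA works, it's the lysate. If DMSO rescues it, it's GC content. If everything fails, check the Taq with a trusted primer pair, then redesign yours.

If it stays temperamental, switch to Q5 with GC enhancer, or use flanking primers that give about 500 bp from the deletion. Wild type may then fail to amplify, so confirm gene loss with an internal pair.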